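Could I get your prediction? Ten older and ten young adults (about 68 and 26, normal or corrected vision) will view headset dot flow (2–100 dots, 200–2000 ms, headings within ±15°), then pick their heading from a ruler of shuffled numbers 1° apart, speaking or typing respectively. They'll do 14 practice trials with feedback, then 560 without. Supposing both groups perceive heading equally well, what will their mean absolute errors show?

I'm thinking of each recorded error as a combination of misperceiving the heading and misreporting it. Perception is equal by assumption, so a group difference would have to arise in finding, reading or delivering the number.

Could the older adults struggle with the headset and ruler? They might read more slowly, but their vision is normal or corrected, headset optics generally place the image at a fairly distant focus, and the task needs no manual pointing. Fourteen trials with feedback should expose unreadable labels or misunderstood instructions. Picking a neighboring label occasionally adds little to perceptual errors that are probably several degrees in the sparse, brief conditions, and the 1° rounding is the same for everyone.

Then I notice that speaking versus typing coincides exactly with age, so those slips needn't cancel. Because the numbers are shuffled, a mistyped or misheard label could land anywhere on the ruler, costing roughly 10–15°. Still, opening a 1° gap would take nearly one extra slip in every ten trials in one group. For reporting short numbers, I would expect a difference of perhaps one or two in a hundred, worth roughly 0.1–0.3°, and it could just as well count against the young typists. Shuffling also helps, since a preference for particular numbers cannot become a consistent directional bias. Fatigue over 560 trials would need to produce a similarly large excess of lapses to matter, which seems unlikely with ordinary breaks.

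I therefore predict similar mean absolute errors in the two groups, with any reporting difference amounting to a few tenths of a degree at most. Both should be least accurate with two dots and 200 ms, improve with more dots and longer viewing, and level off in the easiest conditions. I would not expect this procedure to create a substantial age deficit.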